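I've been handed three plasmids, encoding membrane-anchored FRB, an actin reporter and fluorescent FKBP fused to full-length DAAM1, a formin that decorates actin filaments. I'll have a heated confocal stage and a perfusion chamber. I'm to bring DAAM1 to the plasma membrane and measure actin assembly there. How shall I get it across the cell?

These constructs specify a destination, but my cargo already has a home. Targeting that suits one protein can fail with another, which then looks inactive. The nuclease MAD7 edits yeast poorly with a nuclear signal that works for Cas9, possibly because too little gets in.

Rapamycin captures only what diffuses to the anchor, and actin probably keeps DAAM1 from doing so. With that drug alone I'd get slight recruitment and underestimate the formin.

So I'll release it as I capture it, using 500 nM latrunculin A with 1 µM rapamycin. I'll take a frame every minute for about 15–20 minutes, until actin nodes appear and DAAM1 reaches the edge. Then I'll do three fast washes with warm rapamycin medium and image the regrowth without a pause.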